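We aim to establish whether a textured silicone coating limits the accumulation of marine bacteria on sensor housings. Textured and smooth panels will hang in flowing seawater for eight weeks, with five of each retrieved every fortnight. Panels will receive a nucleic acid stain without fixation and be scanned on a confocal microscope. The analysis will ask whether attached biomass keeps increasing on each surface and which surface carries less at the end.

The usual first choice would be to compare fluorescent biovolume between coatings. However, compact colonies may take up dye only at their edges, even where fouling is slight. A coating that gathers cells into clumps could therefore appear cleaner, and replication would not expose the error.

We will instead pair imaging with cell counts from every panel. One half will be scanned, and its largest colonies checked for unlit interiors in both vertical planes. The other will be sonicated in filtered seawater, scraped and rinsed, and the combined suspension counted by flow cytometry. Areal density will equal concentration times suspension volume divided by harvested area. We will check removal and dispersal on both coatings, since texture may retain cells.

Wherever colonies appear hollow, biovolume will be labeled a lower bound and recalculated with outlines filled in each slice. Both figures will be shown, because filling could count actual channels. If such panels have steady biovolume but increasing counts, the counts will determine the trend and the coating comparison, and images will describe colony architecture.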